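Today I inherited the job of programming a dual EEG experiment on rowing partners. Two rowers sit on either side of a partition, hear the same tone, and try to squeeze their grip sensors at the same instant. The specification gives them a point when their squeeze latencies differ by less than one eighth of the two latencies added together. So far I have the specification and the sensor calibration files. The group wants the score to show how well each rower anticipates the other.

First I should ask what two rowers would score if they ignored each other. If each reacts in about 300 ms with a standard deviation of 40 ms, the margin is 75 ms, and they win roughly four rounds in five. Using tones and grips does not remove that shortcut, and neither does leaving speed out of the instructions. I need to make haste costly.

1. I will measure each response time, RT, in seconds from tone onset.
2. Below 1.6 s, I will compute A = (exp(RT) − 1)/2.5. Otherwise, A = RT. The pieces nearly meet, so nobody should feel a cutoff.
3. A point requires |RT1 − RT2| < (A1 + A2)/8. The gap stays raw, since compressing it too would cancel the penalty.
4. I will allow 5 s of planning and a 6 s timeout, and penalize premature or missing squeezes.
5. I will say, "Squeeze at the same moment as your partner. Before each round, consider how quickly you will respond. The task is harder if you respond fast." The formula and breakpoint stay with me.

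The margin at 0.3 s becomes 35 ms, so those imaginary racers would still win nearly half the time. Evidence for the penalty is thin and other labs report mixed results, so I must pilot it, with some pairs racing and others coordinating. If racers win as often, I will tighten the fast margins while keeping the curve nearly continuous.

Slow squeezes still earn generous margins, so I will inspect latencies and raw gaps beside the points, run by run. Real partners should also beat rescored pairings of rowers who never played together. For the EEG, I will subtract those pairings' coherence and choose the band from the spectrum averaged over all conditions. I cannot promise that the penalty will raise coherence.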